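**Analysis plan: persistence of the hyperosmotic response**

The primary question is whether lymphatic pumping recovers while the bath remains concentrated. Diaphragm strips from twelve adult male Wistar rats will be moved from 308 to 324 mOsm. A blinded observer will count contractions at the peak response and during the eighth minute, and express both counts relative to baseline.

Eligible recordings will use mannitol for the step, with salts and glucose fixed. Sorbitol slows these vessels even at constant osmolarity and would confound recovery. Because high glucose slows mouse popliteal lymphatics, ours will be set at a level that preserves frequency relative to 5 mM. Both endpoints will be compared with time-matched controls. Limited bench experience indicates inconsistent rates beyond about 20 minutes in mannitol, so we will allow five minutes for equilibration, five for baseline and eight for the challenge.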